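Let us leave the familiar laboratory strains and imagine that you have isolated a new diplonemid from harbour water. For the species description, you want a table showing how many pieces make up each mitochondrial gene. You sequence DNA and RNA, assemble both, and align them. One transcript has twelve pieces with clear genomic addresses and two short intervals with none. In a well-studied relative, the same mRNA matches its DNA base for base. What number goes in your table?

Many of you will say fourteen. But an alignment ends where similarity fades, and the module may carry on. In diplonemids, A-to-I and C-to-U edits often crowd into module ends and disguise them. The relative cannot settle this, because a gene unedited in one lineage can be heavily edited in another.

So ask the neighbours first. For each interval, read the DNA onward from the upstream match and backward from the downstream match, in transcript orientation, going a little further than the interval's length. Write every G as A and every T as C, in DNA and cDNA alike, and extend without gaps. Then put the letters back. You should see only genomic A becoming G and genomic C becoming T. Distrust very short fits, since each recoded base matches about half the time by luck. Leftover Ts at the junction may be appended uridines.

If both intervals fit, and DNA reads exclude variants, write twelve. If one fails, search all the DNA data with the same tolerance, and call it unassigned meanwhile.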